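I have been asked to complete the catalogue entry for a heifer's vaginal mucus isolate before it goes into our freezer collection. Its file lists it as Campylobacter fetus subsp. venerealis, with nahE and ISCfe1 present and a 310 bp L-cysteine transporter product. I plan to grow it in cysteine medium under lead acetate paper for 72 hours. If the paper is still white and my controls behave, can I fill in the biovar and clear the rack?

What I need to rule out is an intermedius isolate that has yet to show its hydrogen sulfide. In this subspecies, some are negative at three days, and most of those are positive by five. If white paper were all I had, I would leave the vial in for another two days and then order transporter PCR if nothing changed.

But the file already holds the answer to that last test. Intermedius gives a 714 bp product, whereas 310 bp is the partly deleted form found in biovar venerealis. That biovar is still negative on day five, so I have no late blackening to wait for. Had the file said 714 bp, I would be keeping the culture going and leaning towards intermedius even if it never darkened the paper.

Nor is the subspecies in question, since both required markers are recorded. A negative at the usual time would simply agree with the genotype. In that event I will enter biovar venerealis, note the band size and the 72-hour reading, and clear the rack.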